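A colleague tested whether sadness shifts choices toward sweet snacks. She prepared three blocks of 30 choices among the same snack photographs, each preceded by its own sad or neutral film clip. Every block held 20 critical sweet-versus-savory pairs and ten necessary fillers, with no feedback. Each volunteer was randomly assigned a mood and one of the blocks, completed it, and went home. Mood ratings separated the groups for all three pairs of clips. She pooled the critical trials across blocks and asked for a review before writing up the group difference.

Her pooled comparison is appropriate.

The thing to check in a design with several clips is how many blocks each person sits through. When the same people keep choosing among the same stimuli without feedback, the influence of mood on their choices can shrink from block to block, even though each new clip moves their ratings. An average over early and late blocks then understates the initial effect, and the first block should carry the main test.

Here, each volunteer watched one clip and completed one block. Her three blocks are alternative versions given to different people, so every critical trial already comes from someone's first block after their first induction. There are no later blocks to dilute the average. Keeping only the version labeled "block one" would discard about two thirds of her participants for no benefit.

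She should finish the analysis in the ordinary way.

1. Apply the planned exclusions, and report the mood ratings as the manipulation check.
2. Keep the critical trials from all three versions, coding sweet choices as one and savory choices as zero.
3. Fit a mixed-effects logistic regression with mood group and version as fixed effects. Include random intercepts for participant and snack pair, and a random group slope for pairs if the data support it. This allows for the fact that one person's 20 choices are not independent.
4. Report the group odds ratio with its confidence interval, along with each group's proportion of sweet choices.
5. Plot the contrast for each version to see whether the conclusion rests on one set of materials. Differences between versions would point to the clips, the items or sampling variation.

She can describe the result as the effect of the induction on the choices made just after it, with no adjustment for decline across blocks.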